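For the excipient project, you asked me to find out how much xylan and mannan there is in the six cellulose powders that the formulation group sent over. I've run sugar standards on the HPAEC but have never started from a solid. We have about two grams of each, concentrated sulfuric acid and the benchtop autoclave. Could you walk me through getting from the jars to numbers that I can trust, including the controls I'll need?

Use two-step sulfuric acid hydrolysis in triplicate, following NREL's structural carbohydrates procedure at one-third scale. Mix each jar, ball-mill any coarse or agglomerated powders, and dry a separate 0.5 g at 105 °C for moisture.

Make 72% acid by slowly adding 75 g of 96% acid to 25 g of water on ice, wearing gloves and a face shield in the hood. Add 1.00 mL, cooled, to 100 mg of powder in a pressure tube. Hold at 30 °C for an hour, stirring every ten minutes until no lumps remain. Add 28.0 mL of water, cap, mix and autoclave for an hour at 121 °C. Cool before opening. White residue means incomplete hydrolysis.

Include an acid blank, a reference cellulose and a sample spiked with xylose and mannose. Also autoclave known amounts of glucose, xylose and mannose in 4% acid, comparing with unheated portions to measure recovery.

Filter, then try 20-fold dilution for the minor sugars and 500-fold for glucose. Check first that xylose and mannose separate with glucose in large excess. If they merge, weaken the hydroxide to a few millimolar.

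Multiply concentration by dilution and 28.9 mL, then divide by fractional recovery and dry sample mass. Multiply by 0.88 for xylan, or 0.90 for mannan and glucan. Expect a few percent or less of xylan and mannan, and repeat any powder totalling below about 95%.

Coarse microcrystalline grades can resist an hour in 72% acid, leaving glucan low, so normalising sugars to 100% would inflate xylan and mannan. If one falls short, try milled powder for four hours at room temperature alongside the usual hour. That time is only a starting point, so check that glucose rises without xylose falling, and report any remaining shortfall.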